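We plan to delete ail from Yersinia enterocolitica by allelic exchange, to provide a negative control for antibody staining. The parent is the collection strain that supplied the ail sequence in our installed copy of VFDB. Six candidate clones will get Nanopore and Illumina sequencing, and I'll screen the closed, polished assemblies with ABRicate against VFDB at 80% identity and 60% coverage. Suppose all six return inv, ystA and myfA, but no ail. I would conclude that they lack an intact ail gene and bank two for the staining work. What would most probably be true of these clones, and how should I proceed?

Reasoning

What does an ABRicate absence call depend on? The gene must resemble the database entry, and the assembly must contain the region. Could a divergent allele slip under 80% identity? That can matter with unfamiliar isolates. Here the parent supplied the reference, so a retained copy should match almost perfectly. I also know the entry is in the installed database.

Could the gene have fallen into an assembly gap? I would worry about that with a fragmented draft. These genomes will be closed and polished with two read types. A few leftover base errors would not hide a gene from a nucleotide search. The inv, ystA and myfA hits show that the screen ran, although they say nothing about the ail locus itself.

What if the exchange failed? A single crossover would normally leave intact ail beside the deletion allele. A revertant would keep it too. Both would give a hit. Could a fragment remain below 60% coverage? Yes, and many deletion designs leave a short scar on purpose. But the claim is only that no intact gene remains, and a fragment does not contradict that.

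Could a related protein such as OmpX bind the antibody? Possibly, but that would not make the genotype wrong. Revealing such background is the job of this control.

I find no good reason to doubt the result. These clones would very probably be true ail deletion mutants that make no full-length Ail. I would choose two whose assemblies show the designed deletion junction, bank them and stain them beside the parent as planned.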